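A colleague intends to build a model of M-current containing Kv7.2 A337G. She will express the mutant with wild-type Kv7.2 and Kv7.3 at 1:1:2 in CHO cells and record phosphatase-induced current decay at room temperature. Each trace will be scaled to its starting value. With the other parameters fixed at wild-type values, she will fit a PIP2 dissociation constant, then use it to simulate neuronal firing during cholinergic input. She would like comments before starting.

The fit needs more information than these traces provide. With only the dissociation constant free, it will explain slow decay as tight binding and predict a channel well supplied with PIP2 at rest. A337G channels in this system do decay several times more slowly, but they need more PIP2 than wild type. Expect around two-fifths of normal basal current, with surface protein undiminished. Scaling the traces removes that deficit from view.

The essential revision is to collect current density at +40 mV, in absolute units, for mutant and wild type both with and without PIP5K. This enzyme increases PIP2 production. It should lift wild-type current by about half, confirming that it is active, and bring the mutant up to a similar level. Require the model to reproduce all four amplitudes.

Keep the depletion experiment, using 10 seconds at +100 mV, and append 30 seconds at −20 mV for recovery. Check that wild type declines within seconds and returns sigmoidally. Treat decay and recovery as separate fitting targets, expecting mutant recovery to take about double the time.

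Then check the amplitudes against the kinetics. Normal starting current with little enhancement would have supported the tight-binding interpretation. If current is low and rescue unexpectedly weak, look at trafficking and conduction before fitting, since some rescue is possible even for a pore mutant mixed with normal subunits.

The model could combine lower occupancy of the opening sites with slower lipid exchange or a slower conformational step, provided that mechanism is presented as a hypothesis. An apparent affinity should be sought by applying PIP2 analogues to excised patches, where prolonged kinase expression cannot confound channel number. The firing simulations will also be extrapolations, as this behavior has yet to be established in neurons or at body temperature.

Revise the plan before recording. Once catch-up is confirmed, model A337G with a higher PIP2 requirement and separately slowed kinetics, and drop the decay-derived dissociation constant.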